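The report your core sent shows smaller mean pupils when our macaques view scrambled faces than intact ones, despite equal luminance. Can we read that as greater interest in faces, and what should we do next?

Not yet, because the likelier explanation is that the scrambled images cause more constriction. Pupils respond to spatial structure as well as luminance, and block or pixel scrambling adds edges and fine detail. Gaze could also contribute, since the animals may look at darker regions of intact faces, such as the eyes. Interest remains possible, but a mean cannot separate these accounts.

Start with the baseline-corrected time courses for each animal, alongside eye position. A deeper dip for scrambled images within the first second points to a visual response, whereas a slowly growing dilation to faces after similar dips fits arousal better. Check that baselines match and that the difference survives in trials with comparable fixation.

For the next experiment, use phase-scrambled faces with matched amplitude spectra and contrast, in greyscale on a gamma-corrected display. The SHINE toolbox helps with the matching. Add inverted faces, which preserve image statistics, and ordinary objects, which test whether any effect is specific to faces. Interleave conditions, hold fixation within about two degrees, and show each image for around two seconds, with two to three seconds of matched grey between them.

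If interest is the main question, add a preferential looking or choice task. It measures this more directly and remains informative even if the pupil result is ambiguous.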